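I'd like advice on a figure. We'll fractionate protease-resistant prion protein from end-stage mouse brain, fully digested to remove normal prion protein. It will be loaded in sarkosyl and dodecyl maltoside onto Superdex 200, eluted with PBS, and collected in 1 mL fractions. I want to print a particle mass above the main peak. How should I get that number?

Your digestion disposes of the common objection, contaminating normal monomer. Less obvious is the change of solvent between tube and column. When clingy particles lose their detergent, surface binding can delay them, and delay reads as smallness. A calibration curve could have you printing "trimer" over large multimers.

Such prions can elute around BSA, seemingly dislodged by trailing micelles, which may also dominate light scattering. Experience varies among labs, so verify this yourself. End-stage particles mostly weigh hundreds of kilodaltons to megadaltons, although early or freshly amplified material can be small.

Get the number by sedimentation. First compare load and peak with monomer and standards on velocity gradients, one containing detergent. Then spin samples and standards without a gradient at several forces for a fixed time. Find the force giving a top-to-bottom supernatant concentration ratio of 0.5, fit log mass against log force for the standards, and extrapolate. Print that mass as approximate and probably low, naming the standards.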